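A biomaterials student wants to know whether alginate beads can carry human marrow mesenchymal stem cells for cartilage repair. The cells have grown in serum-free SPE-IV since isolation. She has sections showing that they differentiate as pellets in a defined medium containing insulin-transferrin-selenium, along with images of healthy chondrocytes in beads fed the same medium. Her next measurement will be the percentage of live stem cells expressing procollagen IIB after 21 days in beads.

Most people would first feed the beads the proven pellet medium. To see why that may fall short, consider how the final cells arise. Ignoring division and recovery losses:

Differentiated live cells = cells embedded × fraction surviving × fraction of survivors expressing IIB.

Her measurement supplies only the last term, which can be high in a dying culture. Her controls cannot supply the middle term, because pellets retain cell contacts and chondrocytes are a different cell type. In agarose, serum-free-expanded marrow cells can die within ten days in a medium that suits both controls. Lost contact or anchorage is a possible, unproven cause.

She therefore needs to protect survival without blocking differentiation. In agarose, retaining 5% expansion medium does this:

SPE-IV volume = 0.05 × final medium volume.

Thus every 20 mL of induction medium should contain 1 mL of SPE-IV, from embedding to harvest.

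That dose rests on limited evidence, and alginate is untested. She should culture beads both ways, estimate survival by live/dead staining of intact beads near day 10, and then measure IIB on day 21.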